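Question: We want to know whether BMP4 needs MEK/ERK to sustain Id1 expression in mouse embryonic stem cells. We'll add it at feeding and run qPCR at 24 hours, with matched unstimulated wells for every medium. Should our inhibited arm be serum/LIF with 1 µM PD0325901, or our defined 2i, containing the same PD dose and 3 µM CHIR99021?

Best answer: Serum may shift baseline Id1, but your matched wells account for that.

What matters more is whether the block lasts all day, since even partial activity can accomplish plenty over many hours. Bacteria carrying a repressed but hyperactive DNA-jumping enzyme can die out over successive passages, probably because a trickle is still made. Your trickle would be ERK, which could support Id1 while you declared it irrelevant.

Choose PD alone. With CHIR present, phosphorylated ERK can reappear about eight hours after feeding, and Nanog autorepression, which PD alone abolishes, carries on. Not every lab finds this, so adapt cells for two passages and compare both media on one blot, probing phosphorylated and total ERK at 1, 4, 8, 12, 16 and 24 hours. Call Id1 expression independent only if it survives unbroken suppression.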